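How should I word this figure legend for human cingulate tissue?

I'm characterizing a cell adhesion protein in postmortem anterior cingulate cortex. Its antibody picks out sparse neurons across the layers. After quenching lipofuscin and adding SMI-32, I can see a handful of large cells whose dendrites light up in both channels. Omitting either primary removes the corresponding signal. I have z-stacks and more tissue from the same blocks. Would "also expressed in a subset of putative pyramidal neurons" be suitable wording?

**Best answer:** Call them "large SMI-32-positive neurons of undetermined type" until you have examined their shape and tested your protein against neurogranin or CaMKIIα. Even "putative" claims too much.

Most SMI-32 cells are pyramidal, but your handful was selected by another protein and is no random sample. In macaques, SMI-32 also stains dendrites of occasional large multipolar cells, probably interneurons. An interneuron-specific protein would overlap with just those cells. Omission controls can't catch this because both signals are genuine, and being large adds little because SMI-32 staining rises with cell size.

Here is how I would proceed.

1. Look at everything your antibody labels. Mostly multipolar cells among unstained pyramids should make you suspect that the large ones are interneurons as well.
2. Follow the shared dendrites back through your z-stacks. Accept only a pyramidal soma with a dominant apical trunk aimed at the pia. Count cells with several comparable spokes as multipolar, and don't classify loose fragments.
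3. Pair your antibody with neurogranin or CaMKIIα on tissue from those blocks. This is the most valuable extra stain, since true pyramidal expression should appear again.
4. Leave your target antibody and conditions alone if you can. If host species makes that impossible, verify that you still detect the large cells before trusting an absence of overlap.
5. Add GAD67 and a subtype marker such as parvalbumin, preferably alongside SMI-32. Some interneuron somata have undetectable GAD67, so a negative is inconclusive.

Your legend can say "pyramidal" when steps 2 and 3 both support it. Multipolar shape with no overlap earns "multipolar neurons, probably interneurons," while disagreement should be described as unresolved. "GABAergic" requires direct labeling.

The macaque evidence is thin, with no frequency estimate or direct proof that the cells are GABAergic. These checks will show whether the concern applies to your human material.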